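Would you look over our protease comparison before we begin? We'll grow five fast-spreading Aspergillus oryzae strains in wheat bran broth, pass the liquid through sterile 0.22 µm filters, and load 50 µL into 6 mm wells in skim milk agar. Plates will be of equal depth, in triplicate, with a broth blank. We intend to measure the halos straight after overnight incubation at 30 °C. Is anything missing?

With any zone assay, I ask whether the centre can expand while the zone develops, because it may then cover the very thing being measured. Colonies of your species can do that on milk agar, making rapid growers look like feeble secretors. That is why they are given three days of growth and then a week at 4 °C, when digestion continues without them advancing.

Overgrowth takes living fungus on the plate, though, and your filters remove both hyphae and conidia. Each well will still be 6 mm wide in the morning, however fast the strain that supplied it can spread. Go ahead at 30 °C, and measure the clearings as soon as the incubation ends for a rough comparison of activity in the five broths.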